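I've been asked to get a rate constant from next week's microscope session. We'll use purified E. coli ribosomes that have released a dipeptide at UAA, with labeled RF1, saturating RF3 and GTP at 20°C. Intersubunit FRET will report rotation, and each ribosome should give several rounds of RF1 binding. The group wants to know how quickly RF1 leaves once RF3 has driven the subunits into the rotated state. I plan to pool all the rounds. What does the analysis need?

A rushed answer would take the whole RF1 residence time as the departure time, wrongly including the wait before rotation. My clock has to start at rotation and stop when RF1 disappears.

That also settles whether I can pool these events. At 20°C, a ribosome with a very short peptide spends about 30 s between its first RF1 binding and rotation, and rebindings skip that extra delay. If I were after the full recycling time, this sample would mislead me. But I only need the interval after rotation, and rebindings are suitable for that.

So my steps are the usual ones.

1. I'll leave out ribosome recycling factor so that the ribosomes remain available for repeated binding. The buffer will be Tris-polymix at pH 7.5, with 5 mM magnesium acetate and 4 mM GTP, held at 20°C.
2. I'll record RF1 fluorescence and intersubunit FRET together, choosing a frame time that puts several frames within a typical departure interval and illumination that lets the dyes comfortably outlast it.
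3. I'll select events in which the ribosome rotates while RF1 is bound. For each, I'll mark the FRET transition and the loss of RF1 signal, then take the difference.
4. I'll pool those intervals across rounds and ribosomes. Any event still in progress when the movie ends will count as censored.
5. I'll fit the fraction still bound to S(t) = exp(−kt), allowing for the shortest interval I can detect. The departure rate constant is k, and the mean stay after rotation is 1/k.
6. I'll get a confidence interval by resampling whole ribosomes, since each contributes several events.

The session can go ahead with the planned sample, and I'll report the pooled k as the rate of RF1 departure after RF3-driven rotation at 20°C.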